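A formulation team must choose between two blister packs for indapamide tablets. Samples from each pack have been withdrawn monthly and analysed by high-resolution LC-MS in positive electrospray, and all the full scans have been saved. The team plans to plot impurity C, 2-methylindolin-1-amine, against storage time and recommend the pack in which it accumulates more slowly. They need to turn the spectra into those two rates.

A quick extraction of [M+H]⁺ could make both packs look clean while the impurity accumulates. To see why, let c be its concentration and f the fraction that loses two hydrogens between column and detector. Assume, for simplicity, a shared response factor k.

The peak area at m/z 149.1073 is then k(1−f)c. The area of [M+H−2H]⁺, 2.01565 Da lower at 147.0917, is kfc. For such an oxidisable amine f can be large, so the first signal sinks into noise sooner. Extract 147.0917 ±0.003 for measurement and keep 149.1073 for corroboration.

Any 2-methylindol-1-amine formed during storage contributes a protonated ion of identical formula. Counting it would inflate c, so integrate only at the retention time of authentic impurity C, ideally confirming separation with both standards.

Calibration in spiked matrix gives the slope kf, hence c = area/slope. Fit c against time for each pack. The rates are comparable only if response and ion ratio stay constant across levels, matrices and injections. Since f is poorly documented, confirm the ion choice with fresh standard first.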